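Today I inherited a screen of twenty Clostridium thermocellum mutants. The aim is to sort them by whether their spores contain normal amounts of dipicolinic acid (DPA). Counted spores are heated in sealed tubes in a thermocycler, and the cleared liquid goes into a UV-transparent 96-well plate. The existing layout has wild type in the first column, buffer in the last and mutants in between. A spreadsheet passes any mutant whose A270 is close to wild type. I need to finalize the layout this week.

First I must give every spore preparation its own unheated partner well. Equal aliquots will spend an hour at either boiling temperature or 37°C before I clear them. The spreadsheet will keep both raw absorbances and calculate heated minus unheated.

The buffer column corrects only for plate and solvent. Each mutant brings its own load of other UV absorbers, so one with virtually no DPA could pass. A shared wild-type control would miss that too. Background also shifts between batches, so I want about three independent preparations per strain.

Next I need a fluorescence plate for both sets of supernatants. Each well gets 10 µl of sample and 115 µl of Tris-buffered saline, with or without 800 µM terbium chloride. I will wait 15 minutes, excite at 270 nm and collect at 545 nm. Standards in the same buffer give concentrations, and the heated-minus-unheated difference, times extract volume over spore count, gives DPA per spore. That decides who passes, provided spikes are recovered.

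I do not know whether this species has troublesome background. The partner wells will help me find out.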